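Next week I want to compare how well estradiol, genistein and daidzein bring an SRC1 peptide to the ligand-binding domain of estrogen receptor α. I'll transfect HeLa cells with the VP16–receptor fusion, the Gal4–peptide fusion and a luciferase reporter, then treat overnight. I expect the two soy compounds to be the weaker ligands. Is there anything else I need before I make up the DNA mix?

With FXR in these cells, I would want wells with and without cotransfected RXR. Weaker bile acids show no SRC1 peptide response until that partner is added, even though Gal4 does the DNA binding, so working ligands can look dead.

But my receptor is estrogen receptor α, which forms homodimers and doesn't rely on RXR. However RXR helps FXR, there is no such partner missing from my mix. I'll transfect the two hybrids and the reporter as planned, include vehicle and empty VP16 controls, and run the dose curves with estradiol as my reference.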